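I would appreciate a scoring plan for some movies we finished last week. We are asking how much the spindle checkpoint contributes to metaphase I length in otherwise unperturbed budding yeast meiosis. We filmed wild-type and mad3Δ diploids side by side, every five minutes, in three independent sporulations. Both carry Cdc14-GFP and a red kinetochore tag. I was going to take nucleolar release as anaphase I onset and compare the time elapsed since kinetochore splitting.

Your endpoint suits these strains. The concern with Cdc14 arises when MAD1 or MAD2 is deleted, because release then often comes ahead of kinetochore splitting. Those mutants call for bulk Rec8 loss as the anaphase marker, with their slower approach to metaphase timed separately. You removed the checkpoint with mad3Δ, which preserves the normal event order, so use the movies you have.

1. For each cell, record the first frame in which the single kinetochore cluster becomes two. This is metaphase I entry.
2. Record the first frame of Cdc14 release from the nucleolus, judging both genotypes by the same standard and preferably with their identities hidden.
3. Take the difference as that cell's metaphase I duration.
4. Show the individual durations, summarize each sporulation, and compare the genotypes across the three replicates.

Expect metaphase I to be shorter in mad3Δ. Report the difference with its uncertainty and note the five-minute sampling. There is no need to build Rec8 strains or repeat the imaging to answer this question.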